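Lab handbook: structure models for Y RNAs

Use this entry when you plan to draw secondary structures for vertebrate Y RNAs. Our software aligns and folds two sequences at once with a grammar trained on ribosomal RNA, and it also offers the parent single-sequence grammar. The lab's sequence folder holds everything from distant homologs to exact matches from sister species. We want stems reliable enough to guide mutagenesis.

1. Calculate each candidate's identity to your target, and pick a homolog at 55–80%. This choice matters most, as moderate divergence improves both the recovery and the reliability of predicted pairs.

2. If you have only exact matches, fold the target alone. A copy looks harmless, but grammars of this type can overcall pairs in self-alignments. That is known for tRNA and 5S rRNA and unsettled for Y RNAs, so we take the precaution.

3. Before relaxing that rule, fold Y RNAs of known structure alone and against themselves. Train both grammars on the same structures and score only the target, so that the comparison is fair.

4. Pool the counts, then bootstrap sensitivity (correct/reference pairs) and positive predictive value (correct/predicted pairs). You need both, since sensitivity cannot reveal surplus pairs.

5. If sensitivity collapses, inspect the implementation. If neither measure declines, proceed. If positive predictive value alone declines, the model overcalls, so keep exact matches out of the partner slot.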